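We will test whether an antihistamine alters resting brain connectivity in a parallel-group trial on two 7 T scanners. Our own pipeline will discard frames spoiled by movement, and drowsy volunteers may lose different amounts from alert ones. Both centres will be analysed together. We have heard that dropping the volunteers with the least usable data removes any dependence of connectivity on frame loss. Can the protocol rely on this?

We will use exclusions, but verify their effect. Left untested, connectivity can vary with frame loss even when it passes against mean motion in retained frames, and that dependence would enter the treatment comparison. In resting data processed with CONN, excluding corrupted images, failed normalisations and extreme frame loss together clears most failing sites. Our scanners and pipeline may respond differently.

After denoising, we will correlate each connection across volunteers with mean motion, scrubbed count and proportion retained. Each distribution of correlations should overlap its null, obtained by permuting volunteers, by more than the customary 95%.

We will make those three exclusions, defining extreme loss as a retained proportion below Q1 − 3 × IQR for the whole trial. We will then repeat all three checks per centre and pooled, since the pool can fail alone.

At a centre that still fails, we will remove the lowest-retention volunteers singly, rechecking each time. A pass obtained by stopping when the score looks good cannot itself demonstrate better data, so we will report it as selected. The sample will be fixed before unblinding.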